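A drug-arrested Leishmania parasite can shut out a death stain and go on glowing with fluorescent protein. That shows an intact membrane and leftover protein, but a culture of such cells may never regrow. Why some lines recover and others don't is unknown.

Stem-cell biologists meet something similar. Their pancreatic progenitors can display both standard identity markers yet yield few insulin-making cells, possibly because they have been patterned partly towards intestine. In both cases, passing an easy test overstates the ability to do something harder.

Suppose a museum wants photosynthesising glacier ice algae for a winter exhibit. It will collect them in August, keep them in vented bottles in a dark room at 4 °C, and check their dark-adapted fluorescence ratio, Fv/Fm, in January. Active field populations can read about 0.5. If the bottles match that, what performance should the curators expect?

Possibly none. Like the stain and the markers, the ratio certifies a prerequisite: some photosystem II, the machinery that starts photosynthetic electron flow, remains responsive. Sustaining that flow under lamps is the harder task, corresponding to regrowth or insulin production.

Long-stored ice algae can read 0.5 with electron transport undetectable. The curators should therefore run a rapid light curve, which measures transport through nine 20-second steps of rising brightness, on collection and again during storage. Only a measurable response justifies the label "photosynthetically active". Without the curve, they can say merely that variable fluorescence persists.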